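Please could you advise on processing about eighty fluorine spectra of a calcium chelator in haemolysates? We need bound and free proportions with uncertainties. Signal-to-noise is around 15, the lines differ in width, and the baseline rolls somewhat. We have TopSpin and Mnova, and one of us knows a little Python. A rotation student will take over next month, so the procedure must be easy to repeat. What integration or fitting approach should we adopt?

I'd fit the lines and the baseline together in a short Python script using lmfit. At this signal-to-noise, manual integration is operator-dependent and tends to lose the broader lines' wings.

1. Process everything identically in TopSpin, with one zero-fill and line broadening no greater than about half the narrowest linewidth. Check each phase by eye. Rolling often comes from probe background or corrupted early FID points, so try backward linear prediction, checking that it preserves broad peak areas.
2. Fit your strongest spectra, or a sum of comparable ones, to establish positions and a separate width for each peak. Start with Lorentzians, using Voigt shapes only if the residuals demand it. With 5FBAPTA, look beyond the free (0 ppm) and bound (5.8 ppm) lines for a broad third peak at 7–7.5 ppm, easily mistaken for baseline roll. It is probably protein-bound calcium complex, so check that it grows with calcium.
3. Read the spectra with nmrglue and fit all the peaks plus a quadratic or cubic baseline, including ample empty spectrum on either side. Constrain positions and widths tightly unless they really vary between samples.
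4. Make total area and bound fraction the fitted parameters, counting that third peak as bound and fitting its share. The free fraction is one minus the bound, with the same uncertainty.
5. Estimate uncertainties by refitting about 500 synthetic spectra with matching, identically processed noise. Broadening and zero-filling correlate the points, making ordinary fit errors optimistic. Expect a few percentage points, and report variation between preparations separately.
6. Validate on simulated peaks of known proportions added to real baseline. Also raise the polynomial order by one, and flag any result that moves by more than its uncertainty.

Check that the repetition time was about five times T1 for 90° pulses, or that all forms saturate equally, since fitting cannot remove that bias. Check the temperature too, because 5FBAPTA's third peak broadens into the baseline near 20 °C. Rerun such samples at 37 °C or report their bound fractions as probable lower bounds.

For the student, provide one settings file and one command that produces a results spreadsheet and a fit and residual plot for each spectrum. Include three example datasets with expected answers.

If nobody can maintain the script, use Mnova's line fitting with a saved processing template and fixed regions, and estimate uncertainty from replicates.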